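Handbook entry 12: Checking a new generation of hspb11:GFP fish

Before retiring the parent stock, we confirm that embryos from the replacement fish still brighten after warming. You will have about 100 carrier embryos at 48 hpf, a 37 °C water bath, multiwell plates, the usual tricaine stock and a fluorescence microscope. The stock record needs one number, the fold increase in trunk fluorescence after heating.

1. **Keep tricaine out of the test embryos until imaging.** Warming appears to induce this reporter through muscle hyperactivity. Anesthesia for the heating hour alone erases the response and could condemn a good stock.
2. Divide the clutch into four groups of 25. Heated and unheated groups in plain medium measure induction. A matching pair in 640 μM tricaine tests its dependence on activity.
3. Heat for one hour at 37 °C in wells that allow movement. Look for extra twitching in plain medium, which shows that muscle is responding.
4. Rinse all groups and leave them at rearing temperature for 4–5 hours, because fluorescence takes time to build.
5. Now anesthetize and photograph every trunk from the side, so that orientation does not distort brightness.
6. Divide heated by unheated mean fluorescence within each pair, which keeps drug exposure matched. Record the plain-medium ratio, expected to exceed one. The other should be near one.
7. Repeat all four groups if you change the promoter or regimen, since the supporting evidence covers only one line and heating schedule.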